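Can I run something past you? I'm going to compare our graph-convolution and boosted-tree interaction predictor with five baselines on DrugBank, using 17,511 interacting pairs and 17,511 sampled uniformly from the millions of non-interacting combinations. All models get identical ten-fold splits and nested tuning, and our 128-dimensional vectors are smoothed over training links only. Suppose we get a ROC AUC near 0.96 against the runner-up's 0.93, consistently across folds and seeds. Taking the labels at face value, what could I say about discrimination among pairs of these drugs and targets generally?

You could say that your model discriminates better than those five baselines among pairs of these drugs and targets, ranking a random interacting pair above a random non-interacting one about 96% of the time, against 93%.

I did pause over the balanced sample, since non-interactions vastly outnumber interactions. But ROC AUC doesn't depend on the class ratio, and uniform sampling makes your negatives representative. With 17,511 in each class, sampling error is roughly a few thousandths, well below your gap. Shared splits and nested tuning keep the comparison fair, and smoothing over training links keeps the held-out edges out of the features. So I'd expect that advantage to hold across the full set of pairs.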